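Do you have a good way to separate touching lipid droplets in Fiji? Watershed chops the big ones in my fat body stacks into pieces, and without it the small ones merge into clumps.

Try Distance Transform Watershed 3D in MorphoLibJ, which you get by enabling the IJPB-plugins update site. The standard watershed splits at even slight irregularities, whereas this has a "dynamic" setting that controls how pronounced a neck must be before it cuts.

Apply a Gaussian blur of about one pixel, threshold, and fill holes slice by slice. That last step matters because large droplets often stain with dim centres, and hollow masks get shredded. Run the watershed on a small crop with normalised weights and a dynamic of 2, raising it if big droplets still split and lowering it if clumps remain. It assumes equal voxel dimensions, so resample first if your z-step is much larger than your pixels.

If no single value works, use two passes. Isolate the large droplets with a morphological opening and segment them with a high dynamic, then subtract them from the mask and segment the remainder with a low one. When small droplets have dark gaps between them that thresholding loses, use Marker-controlled Watershed on the inverted image, seeded from intensity maxima.

For really crowded tissue, I'd switch to StarDist's pretrained fluorescent nuclei model, which often handles round droplets well, although the Fiji plugin is 2D only. Check either method against a few hand-counted crops from each genotype, then keep the settings fixed.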